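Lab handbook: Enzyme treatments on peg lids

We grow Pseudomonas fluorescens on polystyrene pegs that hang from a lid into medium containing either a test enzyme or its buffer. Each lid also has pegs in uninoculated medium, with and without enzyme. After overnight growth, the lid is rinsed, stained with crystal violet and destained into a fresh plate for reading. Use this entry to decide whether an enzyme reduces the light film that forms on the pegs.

The pegs soak in protein overnight, so they may retain dye without cells. That staining can be weaker when bacteria are present.

1. Plot all four groups raw, because subtraction hides sterile enzyme pegs that outstain treated cultures.
2. Subtract sterile buffer pegs from both culture groups, because subtracting sterile enzyme pegs can create false inhibition.
3. Compare treated and buffer cultures across independent runs, since pegs sharing an inoculum are technical replicates.
4. Report sterile enzyme minus sterile buffer separately as interference, because its contribution in cultures is unknown and could mask a reduction.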